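Lumps of callus, and no embryos, are all that some eggplant genotypes produce when their anthers go onto the standard medium. On a dilute, low-sugar medium with zeatin riboside, the same genotypes make embryos. Which ingredient matters is unknown.

My other reading concerned APE1, an enzyme that cuts DNA where a base is missing. Sites with a peptide attached seem resistant in its usual buffer, yet yield slowly in a slightly acidic, low-magnesium one. That is unexplained too. In each case, the default hides what one candidate can do.

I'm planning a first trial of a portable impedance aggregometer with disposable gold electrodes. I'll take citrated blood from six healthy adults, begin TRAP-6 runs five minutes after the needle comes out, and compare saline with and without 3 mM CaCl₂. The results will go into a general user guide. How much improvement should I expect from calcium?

For genotypes or DNA sites I can read diluents, and for medium or buffer, my one fixed delay. I might tell every user that calcium is harmful when I've merely caught it at a bad moment.

I suspect I'll see no improvement, and perhaps a loss. In established multiple electrode testing, calcium's benefit needs rested blood. At five minutes its TRAP response is inexplicably about 30% down, and plain saline, already at full response, appears stronger. To learn whether this device agrees, I'll add paired runs at thirty and sixty minutes, then recommend a diluent for each interval.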